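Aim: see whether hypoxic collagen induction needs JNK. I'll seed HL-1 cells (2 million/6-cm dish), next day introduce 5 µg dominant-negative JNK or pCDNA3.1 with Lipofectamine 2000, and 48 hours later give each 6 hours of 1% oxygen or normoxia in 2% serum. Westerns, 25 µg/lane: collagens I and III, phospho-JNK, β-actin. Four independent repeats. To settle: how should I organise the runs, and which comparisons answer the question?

Two million cells on about 21 cm² is roughly 100,000 per cm², so the dishes should be confluent by exposure. Lipofection could shift baseline collagen, but the empty vector receives the same treatment, and 48 hours allows substantial recovery. Any shift peculiar to dominant-negative JNK will show in its own normoxic dish. It would spoil the comparison only if cells were badly injured or collagen were already near its ceiling, both unlikely at this ordinary DNA dose.

Oxygen falls more slowly in medium than in the chamber. About 4 mL makes a layer 2 mm deep, giving a diffusion time of roughly half an hour. Even with oxygen released from the plastic, most of the six hours should be hypoxic, and pre-equilibrated medium shortens the lag.

The larger limit is how much JNK signalling is blocked. If roughly half the cells are transfected, complete inhibition in those cells would reduce a threefold induction only to about twofold. That is detectable, but residual induction cannot establish a JNK-independent route. Phospho-JNK does not verify the block, because endogenous JNK can still be phosphorylated while the construct competes for substrates. The same lysates should therefore be probed for phospho-c-Jun and for the tag or total JNK.

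Each of the four runs should contain all four conditions from one cell suspension, with each transfection mix divided between its normoxic and hypoxic dishes. All dishes should enter 2% serum together, be lysed promptly and share one blot, read within its linear range. Vector hypoxia versus vector normoxia establishes induction, and the corresponding dominant-negative pair shows how much remains. The deciding comparison is between those two fold inductions, tested for each collagen as the construct-by-oxygen interaction on log actin-normalised signals, with run as a block. A smaller induction with reduced phospho-c-Jun supports a requirement for JNK, while unchanged induction counts against it only if inhibition was substantial.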